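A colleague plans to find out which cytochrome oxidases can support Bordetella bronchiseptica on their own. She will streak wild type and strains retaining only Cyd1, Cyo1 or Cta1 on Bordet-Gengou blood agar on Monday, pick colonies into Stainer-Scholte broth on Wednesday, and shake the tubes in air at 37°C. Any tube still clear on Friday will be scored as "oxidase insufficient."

This schedule could wrongly write off Cta1. That strain can fail in broth when picked straight from blood agar, yet it starts after passage on Stainer-Scholte agar and then grows about as fast as wild type. I'd bet against a second mutation being behind that. Wednesday is also too early for its colonies, which should get at least 72 hours. Wait until Thursday, restreak all four strains on Stainer-Scholte agar so that their histories match, and inoculate the tubes from the colonies that grow there.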